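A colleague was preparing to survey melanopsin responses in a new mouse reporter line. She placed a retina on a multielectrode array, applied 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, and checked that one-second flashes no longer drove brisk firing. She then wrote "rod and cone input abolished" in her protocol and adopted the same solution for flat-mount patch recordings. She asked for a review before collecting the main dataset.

Her check supports only the loss of flash-evoked firing. With these drugs, cells receiving OFF input can still hyperpolarize throughout a long step and burst when it ends, and population spike recordings may show no sign of this. The probable source is OFF bipolar transmission through incompletely blocked GluK1 kainate receptors.

She should include the GluK1 antagonist ACET at 1 μM, which largely eliminates that response, before expecting flat traces or crediting melanopsin.

Because findings differ among labs and the effect is documented in just one cell type, she should verify it under current clamp. The sequence is control medium, L-AP4, added D-AP5 and DNQX, then added ACET, with 15-second steps across about 11 to 13.5 log photons/cm²/s each time. She should compare baseline with the lower voltage envelope over the closing five seconds, then look for offset bursts. Withholding ACET from some cells for the same duration controls for slow wash-in. Melanopsin becomes a reasonable explanation when bright light still evokes a slowly rising, lingering depolarization.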